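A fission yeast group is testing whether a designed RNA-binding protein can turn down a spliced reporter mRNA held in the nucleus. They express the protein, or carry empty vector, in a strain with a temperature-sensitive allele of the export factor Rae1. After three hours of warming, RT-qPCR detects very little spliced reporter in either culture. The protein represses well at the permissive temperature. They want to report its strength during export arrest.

**Question 1. Do the similar readings show that the protein has stopped working?**

No. Retained transcripts can be degraded by the nuclear exosome, so the block itself may have removed the reporter from both cultures. With the control near the detection limit, a powerful repressor and an inactive one give much the same reading.

**Question 2. How should the measurement be redesigned?**

The essential change is to stabilise the retained RNA.

1. Combine the export allele with a deletion of rrp6, which encodes a nuclear exosome nuclease, and confirm that the strain grows adequately. Put construct and empty vector into this strain, both single mutants and wild type.
2. Grow selectively to early log phase at the permissive temperature. Collect a baseline and warm half of each culture.
3. Set the harvest using empty-vector samples at about 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic mRNA left is roughly 2^(−t/h), for time t and half-life h. Take the earliest point when it has mostly cleared and the spliced signal could still fall severalfold. Long heating may deplete the reporter despite the deletion.
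4. Measure spliced and unspliced RNA separately against a stable reference, within the quantitative range of the PCR. Both forms decay, so their ratio alone does not measure splicing.
5. Calculate 1 − S(construct)/S(empty vector), using normalised spliced RNA from the same strain, temperature and time. Compare it with baseline, since the protein also acts before the block.

**Question 3. What must be shown before trusting the answer?**

The approach rests on slim budding yeast evidence, results vary between labs, and its use in fission yeast is an extrapolation. The group should confirm nuclear retention by in situ hybridisation, check that deleting rrp6 raises the blocked control, and see whether the protein lowers it again. If the control stays faint, another nuclease may dominate, and a negative result remains uninformative.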